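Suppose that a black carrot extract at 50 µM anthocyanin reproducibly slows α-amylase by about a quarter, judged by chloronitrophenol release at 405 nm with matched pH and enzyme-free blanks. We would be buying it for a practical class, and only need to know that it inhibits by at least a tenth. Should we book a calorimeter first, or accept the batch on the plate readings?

Best answer: You are reading a product's colour through the sample under test, so ask which way any interference would push. A sample that boosts the product's signal makes an enzyme seem faster, and product-free blanks can't remove that error.

Black carrot preparations can inflate rates in this assay, though the cause isn't established and labs' findings vary. Anyone who gets a null result should therefore check it by a non-optical method before ranking potency.

Your question, though, is whether the batch clears a minimum, and your supposed reading already clears it. Masking may well be present, but it makes inhibition look smaller. Removing it could only put the extract further above your threshold, so the decision would be the same. Accept the batch on the plate readings, and record it as passing at 50 µM.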